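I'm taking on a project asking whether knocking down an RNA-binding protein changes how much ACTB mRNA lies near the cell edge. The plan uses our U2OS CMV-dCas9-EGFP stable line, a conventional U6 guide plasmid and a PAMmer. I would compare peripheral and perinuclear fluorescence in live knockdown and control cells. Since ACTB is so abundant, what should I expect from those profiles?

I could get two matching background profiles and mistake them for no knockdown effect. Even for ACTB, one guide cassette can relocate too little dCas9 for visible labeling in this line. So I'll first put three or six cassettes in tandem on a marked plasmid to raise guide dose, and compare that with one. Both need PAMmer and copy-matched non-targeting controls, with total DNA held equal. If controls brighten just as much, the shift is nonspecific. I'll start the knockdown comparison only once cytoplasmic signal exceeds control and smFISH confirms the target.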